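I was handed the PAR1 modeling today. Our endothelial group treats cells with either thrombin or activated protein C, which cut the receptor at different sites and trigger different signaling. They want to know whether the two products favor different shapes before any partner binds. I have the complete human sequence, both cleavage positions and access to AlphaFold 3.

My readout will be the width of the effector cavity, so I need to ask what could end up inside it. I am supplying no partner, but I would be supplying a long, disordered C-terminal tail. The predictor can use that as a substitute partner and arrange the helices around it. Disregarding it afterward for its poor pLDDT would undo nothing, so it has to come out of the input.

I will prepare both products and the mature uncleaved receptor, all stopping at one position just after helix 8. Each gets 20 seeds of five models. Matching full-length runs will show me what the tail contributes, and a second cut nearby will show whether my boundary matters. Helix 8 must stay folded.

For every model I will record the Cα distances 3.50 to 6.36 and 5.58 to 8.47, two pocket widths, and whether the N-terminus docks. The protease comparison will use the tailless sets. Since model counts are not equilibrium populations, I will ask the group to check any difference with recruitment assays.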